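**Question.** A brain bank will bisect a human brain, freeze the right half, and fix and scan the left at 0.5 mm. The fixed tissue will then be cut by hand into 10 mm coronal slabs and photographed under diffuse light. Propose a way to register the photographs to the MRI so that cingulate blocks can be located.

**Model answer.** Registration ordinarily assumes one smooth surface per face. An imposed structure, if wrong, distorts the fitted quantities, as when presetting too few attracting points misplaces the regions toward which people's memories of dots drift.

In whole brains, the fissure opens or closes and the hemispheres probably slide past each other after scanning. One surface then misses the abrupt change in depth, and in-plane warping distorts the wrong anatomy. That requires two hemispheres in the photograph. Here only one is scanned and sliced, so there is nothing to fit separately or blend.

Fit one surface per face. Search rigid poses, refine with an affine transformation, fit in-plane displacements at about 32 control points, and finally adjust these together with depth. Inspect the gray-white overlay as usual, and read off the block coordinates.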